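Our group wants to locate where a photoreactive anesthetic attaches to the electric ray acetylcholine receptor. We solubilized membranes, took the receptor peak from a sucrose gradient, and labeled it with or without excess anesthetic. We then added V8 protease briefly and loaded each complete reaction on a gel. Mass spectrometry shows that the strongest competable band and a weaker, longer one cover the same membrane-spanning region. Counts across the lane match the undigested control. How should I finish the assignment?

You can make the assignment from the gel you have. The order of your steps settles the main concern. If a complex is cut first and then sedimented in detergent, labeled pieces can separate from an apparently normal peak and escape analysis. You collected the peak before adding either probe or protease, and you loaded everything afterward, so there was no opportunity to sort a labeled fragment away.

Calculate each band's specific signal as its counts without excess anesthetic minus its counts with it, at equal loading. If the peptide coverage supports the longer band being a precursor of the shorter, group them and add their signals. Divide by the specific signal in all receptor bands to obtain that group's share.

Next, align any unlabeled overlapping fragments to narrow the candidate stretch, remembering that apparent gel sizes give only rough boundaries. Report that stretch with its share of the incorporated label. Because photochemical efficiency influences the signal, leave affinity and the number of sites to binding measurements.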